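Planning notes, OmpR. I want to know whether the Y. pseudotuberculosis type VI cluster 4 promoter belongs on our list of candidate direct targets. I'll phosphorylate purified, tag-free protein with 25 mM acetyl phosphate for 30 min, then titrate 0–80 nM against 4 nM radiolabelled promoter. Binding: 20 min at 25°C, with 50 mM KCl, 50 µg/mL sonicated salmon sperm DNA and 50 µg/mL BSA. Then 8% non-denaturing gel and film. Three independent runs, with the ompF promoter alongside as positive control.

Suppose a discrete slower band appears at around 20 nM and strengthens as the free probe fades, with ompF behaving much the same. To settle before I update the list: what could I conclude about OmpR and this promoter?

A shifted band reports that something in your protein preparation holds the labelled DNA tightly enough to survive electrophoresis, so the question is whether you could get one if OmpR did not recognise this promoter.

General stickiness for DNA is the first possibility. However, 4 nM of a probe a few hundred base pairs long is roughly 1 µg/mL or less, so your salmon sperm DNA is in about fiftyfold or greater excess. An indiscriminate binder would mostly occupy that carrier, leaving the probe free at 20 nM and perhaps smearing it at much higher concentrations. A discrete band that grows as free probe disappears, over the same range as ompF, fits that explanation poorly.

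A co-purifying protein is the other candidate. At 1% contamination it would be present at roughly 0.2 nM, too little to shift much of a 4 nM probe. It would need to be a substantial impurity and to prefer both promoters over the carrier, which is unlikely in a reasonably clean preparation.

You could therefore conclude that acetyl phosphate-treated OmpR binds the cluster 4 promoter fragment directly in vitro, with a preference over bulk DNA and an apparent affinity similar to that for ompF. Put it on the candidate list. The 20 nM figure is an onset under these conditions rather than a Kd, and the experiment leaves open the exact site, whether phosphorylation is required, and whether binding activates or represses transcription in cells.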